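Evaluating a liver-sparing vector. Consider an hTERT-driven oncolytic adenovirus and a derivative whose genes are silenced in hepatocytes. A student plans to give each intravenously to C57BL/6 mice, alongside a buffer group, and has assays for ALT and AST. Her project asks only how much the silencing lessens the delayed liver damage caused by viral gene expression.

Most people would bleed once, two or three days after dosing, and here they would be right. An additional 12-hour sample matters for general tolerability, since some Δ24 vectors cause an early, passing enzyme rise in naive BALB/c mice. This student is measuring only delayed damage, which the later sample captures.

The extent of that damage varies by laboratory, so she should verify that the parent virus raises enzymes above buffer in her hands. She should bleed all groups at 72 hours and report the difference between viruses as an effect on late injury.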